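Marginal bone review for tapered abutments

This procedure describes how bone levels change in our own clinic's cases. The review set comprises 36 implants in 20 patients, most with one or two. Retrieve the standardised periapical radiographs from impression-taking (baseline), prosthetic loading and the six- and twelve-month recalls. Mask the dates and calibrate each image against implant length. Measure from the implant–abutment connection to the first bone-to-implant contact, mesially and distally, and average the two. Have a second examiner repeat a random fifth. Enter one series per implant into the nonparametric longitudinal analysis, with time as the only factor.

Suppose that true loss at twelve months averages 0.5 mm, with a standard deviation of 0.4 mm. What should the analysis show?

A periapical radiograph records X-ray attenuation by mineral along the beam, so the measured level responds to both proximal bone height and projection geometry. A change in angulation could mimic loss, while overlapping buccal or lingual bone could hide some. Standardised views and calibration against implant length limit the geometric error, and masking the dates discourages reading an expected trend into the images. Residual errors of roughly 0.1 to 0.2 mm per reading should fall in both directions. If no bone were lost, the mean change would lie within roughly a tenth of a millimetre of zero, well short of 0.5 mm.

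Implants in one mouth may also behave alike, so treating them as independent overstates precision. With 36 independent implants, the standard error is 0.4/√36, or 0.067 mm, placing the loss 7.5 standard errors from zero. Even if implants within a patient were perfectly correlated, leaving about 20 independent observations, the standard error would be about 0.09 mm and the loss about 5.6 standard errors from zero. Reading error and somewhat unequal numbers of implants per patient would reduce that only modestly. Clustering makes the reported p value too small, but cannot plausibly change the conclusion.

The analysis should show a clear effect of time, very probably with p below 0.001, and a mean loss near 0.5 mm between impression-taking and twelve months. A cautious 95% interval would be roughly 0.3 to 0.7 mm. This reflects real proximal bone loss in the clinic's cases.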